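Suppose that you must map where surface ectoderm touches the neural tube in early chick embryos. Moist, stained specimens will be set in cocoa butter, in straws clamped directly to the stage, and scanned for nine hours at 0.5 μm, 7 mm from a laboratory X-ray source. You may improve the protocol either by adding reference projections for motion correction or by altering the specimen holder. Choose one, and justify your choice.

Model answer: A wobbling mount is the obvious worry, but these straws are already clamped and their contents solid. More significant is the combination of a deformable object, a nearby emitter of heat and a long acquisition. Warming can both displace an object and change its form. Displacement can be corrected afterwards because every part moves together, whereas realignment cannot reverse the movement of one part against another.

The ectoderm is a sheet about one cell thick, and such sheets can blur, fade or collapse under these conditions, probably owing to radiant heat. Blurring across a narrow gap, or sagging into it, would make separate tissues seem to touch. The contact area would be overestimated even with perfect reference projections.

The holder should therefore be altered by wrapping the straw in reflective Mylar, which reduces incoming radiant heat and is nearly transparent to X-rays. A few snug layers should cover the specimen, with their fixings outside the image and clearance verified at every angle. Once the mount has equilibrated, projections taken minutes apart at one angle should coincide. Otherwise, more layers or more distance should be tried. The cocoa butter needs no replacement, since this crystalline fat gives a uniform background at 0.5 μm. As the shielding evidence comes from one laboratory, its value here should be tested on an extra embryo, imaged first wrapped and then unwrapped.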